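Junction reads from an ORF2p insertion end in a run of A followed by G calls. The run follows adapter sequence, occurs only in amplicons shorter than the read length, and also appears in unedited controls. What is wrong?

Nothing is wrong with your insertion on this evidence. This is the usual pattern of adapter read-through on a two-colour Illumina instrument. The read passes through the short amplicon and the adapter, commonly gives a short A run at the flow cell attachment end, and then runs out of template. These instruments call an absence of signal as G, often with high quality scores.

ORF2p can leave real poly(A) tracts, but those would lie before the adapter and be specific to edited samples.

You can keep the data and clean it up:

- Trim the adapter and everything after it with cutadapt or fastp, using the adapter for your library kit. Quality trimming alone may miss the G calls.
- Enable poly-G trimming in fastp, or use --nextseq-trim=20 in cutadapt.
- Leave poly(A) trimming off, since it could remove real junction sequence.
- Discard reads shorter than about 30–40 bases, then merge pairs and realign to the expected edited and unedited alleles.

Afterwards, the runs should be gone from both samples and controls. If many reads trim down to little more than primer sequence, you also have primer dimers, and an extra bead cleanup at about 0.8× will help next time, provided your real library fragments are comfortably above 200 bp.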